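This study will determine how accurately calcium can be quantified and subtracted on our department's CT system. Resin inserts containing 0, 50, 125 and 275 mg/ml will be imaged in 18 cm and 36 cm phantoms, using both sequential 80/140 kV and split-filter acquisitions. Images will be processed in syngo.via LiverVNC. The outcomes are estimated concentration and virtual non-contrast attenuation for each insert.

We will fit low-energy against high-energy HU for every size and technique before predicting bias, because this ratio can grow with diameter in sequential scans yet shrink with split filtration. Each dataset will use its own slope and concentration calibration, with the iodine beam-hardening correction disabled. That correction overadjusts calcium: at abdominal size, sequential scans retain calcium and read roughly a fifth low, while split-filter values can saturate high or low. Because these expectations come from a single scanner, we will verify that subtracted inserts match the calcium-free insert.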